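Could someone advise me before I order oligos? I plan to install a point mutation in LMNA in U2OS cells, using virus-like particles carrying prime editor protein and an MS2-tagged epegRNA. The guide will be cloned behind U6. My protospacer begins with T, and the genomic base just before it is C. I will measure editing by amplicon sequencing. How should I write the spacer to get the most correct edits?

Order the native 20 bases, starting with that T, and make sure neither your software nor your vector prepends a G. That customary U6 addition would be mismatched here, and with these particles it cuts editing roughly three- to fivefold at some targets.

The size depends on the target and comes from only a few sites, so also build the extended spacer and a 20-mer with G replacing the T. Prepare the particles in parallel and compare replicated, matched volumes below saturation. Use the better 20-mer unless the extended guide wins by more than the replicates vary.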